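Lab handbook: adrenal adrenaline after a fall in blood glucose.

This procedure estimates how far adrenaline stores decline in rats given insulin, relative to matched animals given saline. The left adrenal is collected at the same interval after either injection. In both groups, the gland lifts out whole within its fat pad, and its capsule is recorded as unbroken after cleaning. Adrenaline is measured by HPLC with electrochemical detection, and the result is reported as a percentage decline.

Content comparisons can mislead when a hormone occupies a small region that is easily left behind, particularly if one group is harder to dissect. Missing tissue then looks like secretion, and a reference spread through the organ fails to expose it. Adrenaline is concentrated in the medulla, but the medulla is enclosed within a gland recovered whole in both groups. The ordinary calculation is therefore appropriate, with no need for regional mapping or trimming controls.

1. Chill each gland immediately, and freeze it if extraction must wait. Adrenaline oxidizes readily, so handling times should be short and similar between groups.

2. Homogenize the entire gland in a fixed volume of cold 0.1 M perchloric acid containing a known amount of dihydroxybenzylamine. The acid precipitates protein and stabilizes catecholamines, while the internal standard tracks subsequent processing losses.

3. Centrifuge, filter the supernatant, and dilute it into the calibrated range. Adrenal extracts are concentrated enough to overload the detector.

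4. Run samples from both groups in mixed order alongside adrenaline standards. This prevents detector drift from appearing as a treatment effect.

5. Correct for dilution and internal standard recovery, and express the result as nmol per gland. Stating the unit prevents confusion with values given per pair.

6. Calculate percentage depletion as 100 × [1 − (mean insulin content / mean saline content)]. Give a confidence interval using the rat as the unit of replication, since each animal contributes one gland.

7. Report the figure as the net decline in stored adrenaline. Synthesis continues during the experiment, so this need not equal the total secreted. Measure plasma adrenaline as well if the timing of release matters.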